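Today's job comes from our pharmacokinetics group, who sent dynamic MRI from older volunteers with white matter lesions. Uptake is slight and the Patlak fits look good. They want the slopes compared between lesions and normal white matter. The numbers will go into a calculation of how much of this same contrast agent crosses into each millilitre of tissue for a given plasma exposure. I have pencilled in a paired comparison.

Does vessel surface complicate this? It would if I were claiming leakier walls, since the slope merges surface with permeability. Then I would show plasma volume and contrasts with and without it, checking its direction because lesion findings vary between labs, and remembering that fewer, wider vessels can make adjustment bury a permeability rise.

But their calculation needs entry per millilitre of tissue, which is exactly what the unadjusted slope measures. I will subtract each volunteer's normal-tissue slope from their lesion slope and send the mean difference, its confidence interval and both regional means.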